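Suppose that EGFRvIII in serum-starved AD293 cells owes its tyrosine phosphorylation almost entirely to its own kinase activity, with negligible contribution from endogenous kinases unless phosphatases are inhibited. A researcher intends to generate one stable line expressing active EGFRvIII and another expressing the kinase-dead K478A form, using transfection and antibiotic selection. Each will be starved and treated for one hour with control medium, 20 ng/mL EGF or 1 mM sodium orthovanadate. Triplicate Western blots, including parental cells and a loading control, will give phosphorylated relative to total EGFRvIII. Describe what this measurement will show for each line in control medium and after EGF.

The expected result is a clear phosphorylation signal from active EGFRvIII in control medium and little or none from K478A, with EGF making essentially no difference to either. EGFRvIII lacks much of the ligand-binding region because exons 2–7 are deleted, and it signals without ligand. K478A removes a lysine needed to position ATP for catalysis, so this form cannot autophosphorylate, and endogenous kinases contribute negligibly under these conditions.

Separately selected lines may express different amounts of receptor, which raises the possibility that a weak K478A signal simply reflects less protein. However, phosphorylation is being divided by total EGFRvIII on the blots. A severalfold difference in expression might shift the ratio somewhat, but it would not turn a clearly phosphorylated receptor into an unphosphorylated one. K478A would have to be barely expressed for the comparison to fail, and the total receptor blot would reveal that directly. Comparisons with and without EGF are made within each line, so they share the same expression level.

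The expectation therefore stands. Active EGFRvIII will show a high phosphorylated-to-total ratio in control medium and about the same ratio after EGF. K478A will show a total receptor band but a ratio near background in both conditions. Parental cells will have no EGFRvIII band, and any EGF response from their endogenous full-length receptor will appear separately at about 170 kDa.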